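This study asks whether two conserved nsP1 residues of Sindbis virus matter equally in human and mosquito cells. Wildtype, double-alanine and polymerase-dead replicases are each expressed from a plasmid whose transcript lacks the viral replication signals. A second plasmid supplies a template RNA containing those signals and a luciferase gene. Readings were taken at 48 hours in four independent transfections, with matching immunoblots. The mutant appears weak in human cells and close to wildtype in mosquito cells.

The analysis will treat luciferase as a measure of the replicase variant supplied. That interpretation can fail when a mutation lies on a self-copying RNA, because polymerase errors can restore wildtype sequence, which then outgrows the mutant in one host. Here the altered codons sit on a transcript that is not amplified. Only the reporter template is copied, so selection cannot enrich a reverted replicase gene. Sequencing recovered RNA for revertants is unnecessary, and routine plasmid verification is sufficient.

Within each transfection and cell line, relative activity will be calculated as (mutant − dead control) / (wildtype − dead control). We will compare log relative activities between hosts and report the fold difference with a confidence interval, using independent transfections as replicates. Readings indistinguishable from background will be reported as upper limits.

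Immunoblots will show whether low activity accompanies low protein abundance. We will also report wildtype signal over background in each host, since a narrow assay range can exaggerate a general defect. A difference that survives these checks will be reported as host-dependent activity.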